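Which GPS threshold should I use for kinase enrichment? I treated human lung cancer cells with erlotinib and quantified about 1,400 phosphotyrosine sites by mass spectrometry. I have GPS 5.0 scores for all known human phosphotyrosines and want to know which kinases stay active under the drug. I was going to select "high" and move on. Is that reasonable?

Best answer: Start from low. Tightening GPS 5.0 tyrosine predictions from a 15% to a 4% false-positive rate makes substrate sets more alike, even for distantly related kinases. One unproven explanation is that top scores concentrate on the same well-studied sites.

At 15%, 9% and 4%, divide each kinase pair's shared sites by their union, and count kinases reaching about 0.5 with any partner. Choose the cutoff with the fewest that keeps acceptable coverage. Suspect study bias if sites listed in more databases attract more kinases at 4%. Repeat separately for other predictors or kinase classes.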